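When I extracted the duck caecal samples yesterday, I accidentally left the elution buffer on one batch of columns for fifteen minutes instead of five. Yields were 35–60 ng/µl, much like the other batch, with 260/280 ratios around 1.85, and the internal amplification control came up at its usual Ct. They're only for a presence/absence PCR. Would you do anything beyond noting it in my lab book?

No, a note in your lab book is enough. An extra ten minutes in elution buffer won't harm the DNA and, if anything, slightly improves recovery. Your yields match the other batch, the ratios are good, and the normal internal control Ct shows no sign of inhibition, which is the main concern with caecal extracts.

Record which samples had the fifteen-minute elution, then run both batches together with your usual template volume and controls.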